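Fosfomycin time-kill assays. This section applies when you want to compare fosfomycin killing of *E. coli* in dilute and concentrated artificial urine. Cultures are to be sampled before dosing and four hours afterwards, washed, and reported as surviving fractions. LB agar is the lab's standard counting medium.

1. Validate plates in both urines. With ampicillin in M9-glucose, one *E. coli* strain is undercounted about 50-fold on LB. Adding 80 g/L α-methylglucoside removes that gap, exaggerating protection. Fosfomycin needs its own check.
2. Plate each washed sample and also dilute it serially, tenfold in triplicate, in matching drug-free urine, to compare recovery.
3. Allow several hours plus roughly 28 doublings so single survivors can show, then consult a most probable number table.
4. Resolve pretreatment mismatches first, since the drug cannot explain them.
5. Keep plates if everything agrees within about fivefold. If either treated liquid count is reproducibly tenfold or more higher, use liquid throughout.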